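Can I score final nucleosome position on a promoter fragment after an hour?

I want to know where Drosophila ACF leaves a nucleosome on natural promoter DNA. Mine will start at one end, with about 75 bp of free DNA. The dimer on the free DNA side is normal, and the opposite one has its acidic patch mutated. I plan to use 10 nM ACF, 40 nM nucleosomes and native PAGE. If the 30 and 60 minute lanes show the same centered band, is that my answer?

Your only intact acidic patch is on the side with flanking DNA, and you have just one ACF for every four nucleosomes. In that arrangement a nucleosome can center early and move toward an end only overnight or over days. Two matching lanes don't prove an endpoint, because intermediates last longer when enzyme is scarce.

That delay is known qualitatively from one fly ACF preparation on Widom 601 DNA. On your promoter it is a possibility to test, and the timing might differ.

The two additions that matter most are more enzyme and a later sample. Set up 100 nM ACF with 40 nM nucleosomes and 2 mM ATP, and take your normal time points. On 601, this brings both phases into an ordinary time course, at ten times your enzyme cost. Alongside it, keep your 10 nM reaction at room temperature and take an aliquot at about 17 hours. In each, look for the slow centered band giving way to faster nucleosome bands.

You only need a multi-day run if those two disagree, the pattern is still changing, or you can't spare the ACF. In that case add a sample near 90 hours, without assuming the reaction has finished by then.

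Incubate a no-ATP tube and a wild-type nucleosome reaction on the same DNA for just as long. Old reactions could shift bands too. If the first drifts, or the second loses centering or falls apart, sort out stability before interpreting anything late.

Should you see onward movement, the gel won't tell you toward which end. H2B(S53C) cross-linking is a workable way to find out.

Keep your one-hour assay if both tests stay centered. If only the asymmetric nucleosome leaves the center, and it needs ATP to do so, report the one-hour band as an intermediate.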